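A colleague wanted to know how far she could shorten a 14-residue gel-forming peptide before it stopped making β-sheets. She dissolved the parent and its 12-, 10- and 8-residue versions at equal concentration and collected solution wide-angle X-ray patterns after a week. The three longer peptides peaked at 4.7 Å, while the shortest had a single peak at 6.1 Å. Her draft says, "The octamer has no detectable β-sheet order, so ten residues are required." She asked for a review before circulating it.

Peptide β-sheet fibrils can give a solution pattern with no 4.7–4.8 Å reflection at all. Peaks arise from the entire lattice, and an oblique arrangement could suppress this one while leaving neighboring strands just as close. Her 6.1 Å peak may be the distance between stacked sheets, which need not lie within 8–12 Å. The ten-residue limit is therefore unsupported.

She should remove trifluoroacetate and record the octamer's amide I infrared spectrum in D₂O, using week-old material with the same concentration, acidity and counterion as before. A strong, narrow band around 1620 cm⁻¹, together with fibrils in cryo-electron micrographs and small-angle scattering, would establish differently packed β-sheets. The minimum would then be eight residues or fewer. Without that band, she should consider other conformations.

For now, the sentence should read, "The octamer packs differently, with a 6.1 Å spacing that may reflect sheet stacking, and β-sheets are not excluded." The stacking interpretation draws on few peptide families and needs diffraction from aligned fibrils to test it.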